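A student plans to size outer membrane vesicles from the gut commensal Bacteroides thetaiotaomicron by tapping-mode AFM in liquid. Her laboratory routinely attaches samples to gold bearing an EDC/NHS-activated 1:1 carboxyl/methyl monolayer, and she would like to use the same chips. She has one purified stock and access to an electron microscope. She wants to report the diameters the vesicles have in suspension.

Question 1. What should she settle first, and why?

She should test her gold against poly-L-lysine/glutaraldehyde mica before trusting its sizes. Some exosomes and enveloped viruses measure taller and attach in larger numbers on that mica. For the exosomes, the diameter calculated from volume is roughly halved on the gold and lies further from independent size measurements, so correcting for flattening does not remove the difference. Bacterial vesicles have different membranes, which makes this a reason to check them rather than a prediction of their error.

Question 2. How should she prepare and measure the samples?

She covers freshly cleaved mica with 100–200 µL of 0.01% (w/v) poly-L-lysine, then 100–200 µL of 0.2% glutaraldehyde, then the vesicles. The 15 µL used for exosomes is a reasonable volume to try. Each step takes 30 minutes and is followed by rinsing with PBS at pH 7.2. She applies an equal volume of the same stock to her gold, prepares each surface twice, and includes buffer-only blanks.

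She keeps everything in PBS and images it identically. Tapping with a 0.12 N/m cantilever within 24 hours is a workable setup. She records counts per area, height H and tip-corrected width at half height D, then estimates each diameter as (D²H)^(1/3).

Question 3. How does she choose which surface to use?

She compares the counts, heights and widths, and checks both diameter distributions against electron microscopy of the stock. Light scattering is a poorer referee because it overweights large particles and can favor the wrong surface. Matching height-to-width ratios will not settle the matter either, since particles can have similar shapes and different sizes. If the surfaces agree and fit the stock, she keeps her gold. Otherwise, she collects her data on whichever surface better matches the electron microscopy.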